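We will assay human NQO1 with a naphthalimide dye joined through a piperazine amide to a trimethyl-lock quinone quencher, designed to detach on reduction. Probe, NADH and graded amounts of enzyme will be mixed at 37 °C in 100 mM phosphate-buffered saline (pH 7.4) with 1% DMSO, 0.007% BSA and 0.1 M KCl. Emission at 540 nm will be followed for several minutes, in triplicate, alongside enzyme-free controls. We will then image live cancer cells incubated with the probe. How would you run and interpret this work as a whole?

What does the 540 nm signal actually respond to? It reports dye freed when the quinone is reduced and the hydroquinone lactonizes, so I am measuring reduction followed by a chemical step. Without active NQO1, I would expect a low, nearly flat trace. NADH emits mainly near 460 nm, so exciting above about 400 nm avoids most of its contribution.

Could thiols, oxidants, anions or metals release the dye instead? Glutathione is the strongest candidate because cells contain millimolar amounts. However, this quinone is fully substituted, which blocks ordinary thiol addition, and direct reduction by thiols is slow. Oxidants push in the wrong direction, while physiological anions and bound metals offer no efficient way to cleave a tertiary amide. These routes would have to rival enzymatic turnover within minutes, which seems unlikely.

Other cellular reductases are more plausible contributors, although oxygen tends to reoxidize the semiquinones made by one-electron enzymes. I would expect a modest background in aerated cells. Uptake and local pH can also alter the brightness of a piperazinyl naphthalimide, which limits fine comparisons between cell lines but is unlikely to erase a large difference in enzyme activity.

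I would therefore run the assay as planned, starting with enzyme, keeping NADH in excess at roughly 100 µM, subtracting the enzyme-free slope and calibrating against free dye in the same buffer. I expect fluorescence to rise, possibly after a short lag, at a rate proportional to enzyme until lactonization or probe depletion becomes limiting. For imaging, I would compare NQO1-rich cells with dicoumarol-treated and NQO1-deficient cells at identical settings and incubation times. The NQO1-rich cells should be clearly brighter, and I would read that difference as a semiquantitative measure of NQO1 activity.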